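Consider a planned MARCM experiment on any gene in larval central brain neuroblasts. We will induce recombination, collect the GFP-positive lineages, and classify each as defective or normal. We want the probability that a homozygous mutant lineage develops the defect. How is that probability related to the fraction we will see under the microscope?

Green lineages have two sources: R recombinants, and S heterozygotes that stopped expressing intact tub-GAL80. With penetrance p and normal heterozygotes, the defective fraction is pR/(R + S), which underestimates p.

To shrink S, start with one GAL4 and two tub-GAL80 copies distal to the same FRT, as works in reporter lines. Gauge background in about 20 lobes each from matched unshocked and shocked siblings. Leaky FLP contributes to unshocked counts, so subtraction cannot isolate R. Therefore identify mutants independently of GAL4, for example by loss of the gene product, and calculate p among those.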